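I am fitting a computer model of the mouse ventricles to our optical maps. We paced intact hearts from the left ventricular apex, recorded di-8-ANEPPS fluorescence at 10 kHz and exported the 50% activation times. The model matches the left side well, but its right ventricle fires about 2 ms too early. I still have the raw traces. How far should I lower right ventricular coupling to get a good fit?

Leave the coupling alone until you have checked the times you are fitting. Over the thin right wall, a fast upstroke is often followed by a slow climb, probably fluorescence from the septum. The extra height can postpone the 50% crossing by about 2 ms, which is your whole mismatch.

First, sort the lightly filtered traces by shape and see whether two-phase upstrokes lie where the model fits badly. Next, retime all sites at the peak of a Savitzky–Golay derivative, using the shortest window that gives a stable peak on the initial fast rise. Then fit the model separately to each set of times and report both fits.

Expect retiming to remove only about half of the error, so a remaining mismatch near 1 ms still does not justify weaker coupling. Do not subtract a fixed offset, because these sizes are thinly supported and may differ on your rig. Record unipolar electrograms from both ventricles, time their steepest downstrokes, and consider changing the coupling only if the mismatch persists against those times.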